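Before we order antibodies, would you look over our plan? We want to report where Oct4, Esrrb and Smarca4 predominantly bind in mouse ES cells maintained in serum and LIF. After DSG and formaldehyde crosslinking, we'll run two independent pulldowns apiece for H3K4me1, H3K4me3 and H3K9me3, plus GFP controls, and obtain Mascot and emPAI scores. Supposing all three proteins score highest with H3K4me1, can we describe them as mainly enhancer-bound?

The usual approach lets the top-scoring mark name the location, and its known flaw in these cells is that promoter-bound PRC2 edges ahead with H3K4me1 and gets called an enhancer binder. Oct4, Esrrb and Smarca4 are not Polycomb proteins, and their ChIP-seq signals also favour H3K4me1. The standard analysis is therefore right for your question.

1. Take the mean emPAI of the two pulldowns for each mark.
2. Accept identifications with a Mascot score of 50 or higher in any mark pulldown.
3. Retain proteins whose top mean is at least fivefold over each GFP control and threefold over at least one other mark.
4. Drop cytoskeletal and cytoplasmic proteins from the export.
5. Translate the top mean into a location, with H3K4me1 standing for enhancers, H3K4me3 for promoters and H3K9me3 for heterochromatin.

If your three proteins pass those filters with H3K4me1 on top, describe them as predominantly enhancer-bound and write up the result.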